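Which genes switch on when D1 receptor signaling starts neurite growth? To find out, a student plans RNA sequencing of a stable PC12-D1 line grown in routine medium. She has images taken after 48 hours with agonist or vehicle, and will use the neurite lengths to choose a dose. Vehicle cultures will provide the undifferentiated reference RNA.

**Is her reference really undifferentiated?**

Probably not. Even after selection, these cells sprout, apparently through their own dopamine, so relevant genes may already be on.

**How should she prepare the samples?**

She should grow and plate fresh cultures with 10 µM haloperidol, wash thoroughly next day, and give agonist or vehicle with 10 µM reserpine throughout. This replaces receptor blockade with dopamine depletion.

**What should she verify before sequencing?**

Vehicle cultures should have few neurites, and agonist should restore growth. The evidence covers only outgrowth in one line.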